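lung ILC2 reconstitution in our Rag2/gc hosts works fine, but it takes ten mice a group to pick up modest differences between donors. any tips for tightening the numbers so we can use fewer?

Your biggest gain will probably come from competitive chimeras, which give each mouse its own internal control. Mix CD45.2 test or control marrow 1:1 with one batch of congenic wild-type competitor, ideally CD45.1/2, and measure the actual input ratio. Read out the test-to-competitor ratio in lung ILC2s, which cancels much of the variation from injection and digestion. Normalising to a lineage your genotype spares, such as splenic B cells, also corrects for engraftment. If host and donor share an allele, avoid myeloid references and require ST2 and CD25 in your ILC2 gate, since host lungs can retain a few ILC-like cells that lack both. This may not apply to every colony, so check an untransplanted host.

Competitive chimeras only measure cell-intrinsic effects. If you need separate chimeras, match hosts for age and sex, mix groups within cages, and harvest at one fixed time, at least eight weeks out. Digest the same lobes with one enzyme lot, alternate groups during processing, and use counting beads, since percentages of CD45+ cells move with every other lineage. Aim for at least 500 ILC2 events, which keeps counting error below 5%.

Analyse log-transformed values with experiment as a blocking factor, and size the groups from a small pilot. Cutting the standard deviation by 30% roughly halves the mice needed.

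Before changing anything, check in your existing data whether the scatter lies between donors or between recipients of the same marrow. Donors are your biological replicates, so more donors with two hosts each beats many hosts from one donor.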